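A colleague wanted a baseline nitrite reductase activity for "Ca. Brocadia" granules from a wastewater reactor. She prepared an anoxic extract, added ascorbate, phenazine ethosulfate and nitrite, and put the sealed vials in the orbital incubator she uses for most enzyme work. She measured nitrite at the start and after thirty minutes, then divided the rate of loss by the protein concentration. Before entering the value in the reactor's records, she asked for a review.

These readings arise as the mediator carries electrons from ascorbate to an enzyme that turns nitrite into NO. The product probably inhibits the reaction, which would explain why a generous headspace helps. An orbital incubator therefore looks sensible, but shaking has been seen to reduce activity in "Ca. Kuenenia" extracts. Nor is there much for mixing to do, since NO should leave a millimeter of liquid within minutes.

Her value may thus be too low. The evidence is slim, has no established explanation and may not extend to Brocadia, so she should repeat the measurement with a check built in.

1. Prepare anoxic 200 mM phosphate at pH 6.2 with 1 mM ascorbate and 0.2 mM phenazine ethosulfate. More acid, or ascorbate above 2 mM, risks chemical nitrite loss.
2. Add extract to 20–40 µg protein per mL. Start with 0.5 mM nitrite and seal 0.3 mL portions in 20 mL vials.
3. Stand the main replicates in the dark at 30 °C. Shake a matching set under otherwise identical conditions, and give both sets enzyme-free blanks.
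4. Sample across two to four hours, adjusting the loading until depletion is clear and linear. Half an hour may remove only about a twentieth of the nitrite.
5. Divide blank-corrected consumption in µM/s by protein in mg/mL to obtain nkat/mg.
6. Confirm that leaving out ascorbate or mediator essentially abolishes activity.
7. Validate by GC-MS with ¹⁵N-nitrite under helium. Moles of nitrite consumed should match NO + 2 × N₂O + 2 × N₂, counting dissolved gas by Henry's law, and ammonium formation should be negligible.

She should record the static rate and keep later assays stationary unless this comparison shows a real gain from shaking.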